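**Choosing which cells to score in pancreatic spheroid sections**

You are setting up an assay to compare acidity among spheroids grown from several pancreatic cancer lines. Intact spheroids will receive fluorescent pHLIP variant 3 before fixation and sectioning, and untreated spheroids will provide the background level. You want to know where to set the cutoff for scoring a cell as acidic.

Run the non-inserting peptide K-pHLIP alongside pHLIP for every line, and score only regions that pHLIP labels and K-pHLIP does not. An untreated blank cannot reveal nonspecific peptide binding, which can light up a spheroid's rim. Do not assume that signal fades inward, either, since a core can be much brighter than the surface.

Choose large spheroids with little necrosis. Give each peptide to separate spheroids, starting at 2 µM for 24 hours, and include a fixable dead-cell stain. Wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT and cut 5 µm equatorial cryosections. Hold gain and exposure constant, and plot intensity against depth.

The pattern in pancreatic lines is not established, so let the sections guide you:

- If signal tracks dead cells, try younger spheroids.
- If both peptides label the core, measure pH independently.
- If the core is dim, vary spheroid size and incubation time.
- If both label the rim equally, exclude it.
- If only pHLIP labels a viable core, score that core as acidic.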